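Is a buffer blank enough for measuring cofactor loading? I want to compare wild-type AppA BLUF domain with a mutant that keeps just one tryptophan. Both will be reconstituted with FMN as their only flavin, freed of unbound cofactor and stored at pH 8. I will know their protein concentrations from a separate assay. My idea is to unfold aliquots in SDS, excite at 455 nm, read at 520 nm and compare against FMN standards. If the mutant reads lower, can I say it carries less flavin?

Your 455 nm excitation is the deciding detail, and it means that a matched buffer blank is enough. The AppA BLUF domain does have a background problem under 295 nm excitation, where it gives substantial emission near 345 nm even with all its tryptophans replaced. People assigning that ultraviolet emission to one residue need a tryptophan-free variant. You are measuring only flavin, and neither tyrosine nor tryptophan, in your protein or in a stray one, is excited by your blue light.

Run the assay in the usual way.

1. Dilute both proteins to the same concentration in the same SDS buffer, and let them unfold until the readings stop changing. The folded domain quenches its flavin, so releasing the cofactor lets you compare amounts without differences in quenching getting in the way.

2. Make FMN standards in that buffer, spanning zero to a little above your protein concentration. Give them the same treatment as the samples, and keep everything in dim light because free flavin degrades under illumination.

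3. Keep absorbance at 455 nm below about 0.1, so that fluorescence stays close to proportional to concentration.

4. Read blanks, standards and replicate samples at 520 nm, using one temperature and one set of instrument settings.

5. Subtract the blank throughout and fit a straight line to the standards. Divide each sample's corrected signal by the slope to get its FMN concentration.

6. Calculate loading as FMN concentration divided by protein concentration, using the molar values in the cuvette. The domain has one flavin site, so a ratio of 1 means full occupancy.

If the mutant's ratio falls below the wild type's by more than the uncertainty of your measurements, report that the mutant preparation carries less flavin.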